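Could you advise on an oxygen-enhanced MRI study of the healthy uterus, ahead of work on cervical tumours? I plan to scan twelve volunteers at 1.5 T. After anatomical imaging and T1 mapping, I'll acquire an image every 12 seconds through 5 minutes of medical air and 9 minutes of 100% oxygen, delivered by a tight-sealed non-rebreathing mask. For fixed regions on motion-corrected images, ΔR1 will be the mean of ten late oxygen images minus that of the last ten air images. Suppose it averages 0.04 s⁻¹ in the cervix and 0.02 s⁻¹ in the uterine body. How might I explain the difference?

Dissolved oxygen is paramagnetic and raises R1 roughly in proportion to its concentration. Arterial haemoglobin is already nearly saturated on air, so breathing oxygen mainly adds dissolved gas. Where supply comfortably meets demand, some of that surplus persists in plasma and tissue water. Where extraction is greater, more is consumed or goes toward keeping haemoglobin saturated, and R1 rises less.

The main thing I would consider is whether uterine movement could create the regional difference, since contractions can move tissues with different T1 values through a fixed region. However, you correct for motion and average two minutes of images in each state. Residual contractions are not timed to the gas switch, so across twelve volunteers they should mainly add scatter and are unlikely to produce a consistent twofold difference. Both regions also share the same arterial oxygen stimulus, and a late window, seven to nine minutes in, should be near the plateau.

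Provided the paired difference is consistent across volunteers, I would explain it as a larger rise in dissolved oxygen in the cervix, roughly twice that in the uterine body if their oxygen relaxivities are similar. A plausible reason is greater delivery relative to consumption in the collagen-rich cervix than in the more cellular, muscular body. Describe it as a greater cervical response to oxygen, reflecting that balance of supply and use, and take the cervical value as your healthy reference for the tumour work.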